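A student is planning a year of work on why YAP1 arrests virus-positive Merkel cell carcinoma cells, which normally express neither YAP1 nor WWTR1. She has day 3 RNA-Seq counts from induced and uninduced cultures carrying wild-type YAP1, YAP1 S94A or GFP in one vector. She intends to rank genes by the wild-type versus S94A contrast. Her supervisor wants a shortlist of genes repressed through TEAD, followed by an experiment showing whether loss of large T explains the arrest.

**1. Will her ranking give the right shortlist?**

It may not, because S94A can be active despite its defect in TEAD binding. Wild-type YAP1 roughly halves T antigen transcripts, whereas the mutant can raise them, for unknown reasons. A hypothetical 1.5-fold rise would make twofold repression look threefold. A gene raised only by S94A could even reach her shortlist without being repressed at all. Evidence for the rise comes from very few cell lines, so she must measure its size in hers.

**2. How should she build the list?**

She should first confirm that the cultures were viable at harvest and that only wild-type induced the TEAD target CCN1. Flat CCN1 does not prove that S94A is inert.

For each gene and line, she calculates L = log2(induced/uninduced). She then tests W = L(wild-type) − L(GFP) and M = L(S94A) − L(GFP) separately, using two-sided tests.

She can call hits at a twofold change and adjusted P ≤ 0.05, removing wild-type hits only when S94A moves them the same way. Such shared shifts suggest TEAD independence or overexpression stress. Genes with negative W and zero or positive M stay, since discarding everything the mutant changes would lose real targets.

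T antigen may sit near the cutoff, so she should check it by qPCR, with replicate numbers based on pilot variance, and by western blot around day 6. The list will not establish direct repression.

**3. How should she test the role of large T?**

She should restore large T from a constitutive promoter, using an RB1-binding-defective version as a control, and confirm by blot that levels hold after YAP1 induction. Around day 6, she dissociates the dense clumps enzymatically and measures viability and EdU incorporation, again relative to GFP. She should expect partial rescue that requires RB1 binding, with clumping persisting. That would mean large T loss explains part of the arrest.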